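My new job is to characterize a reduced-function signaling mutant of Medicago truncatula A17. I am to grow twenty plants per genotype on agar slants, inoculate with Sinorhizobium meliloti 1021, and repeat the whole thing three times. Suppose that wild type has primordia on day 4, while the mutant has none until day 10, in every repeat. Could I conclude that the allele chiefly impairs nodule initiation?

All three repeats would use the same bacterium, which I'd be treating as a neutral part of the setup. But a long-kept stock can have shortcomings, and repetition reproduces them faithfully. I think of the yeast X-33, labeled wild type despite a faulty enzyme for making histidine. Its growth without histidine understates what the species can do, however often it's measured.

My unexamined stock is 1021, which is less effective on A17 than S. medicae WSM419. With 1021, a weak mutant can lag by up to about a week, yet with the better partner start promptly and fall short later, in making pink nodules. Normal wild-type timing wouldn't exclude that. The mechanism is unknown, and my allele may differ, but I could be putting the defect too early.

So I could write only that primordium formation was delayed with 1021. To assign a stage, I need both genotypes with both strains, side by side at equal density. I'll count primordia, white nodules and pink nodules around days 4, 10 and 18, comparing genotypes within each strain. If the lag survives with WSM419, I'll attribute it to the allele under these conditions. If it shrinks, I'll call it strain-dependent and examine the later stages.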